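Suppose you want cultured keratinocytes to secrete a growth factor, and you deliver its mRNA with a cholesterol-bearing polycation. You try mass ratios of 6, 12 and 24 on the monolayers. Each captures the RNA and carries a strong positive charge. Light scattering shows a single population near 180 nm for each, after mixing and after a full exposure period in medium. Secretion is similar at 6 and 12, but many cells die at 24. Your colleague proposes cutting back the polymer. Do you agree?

You should agree. There is a circumstance in which I would hesitate, and it is when cutting back leaves enough of a greasy polycation to hold the RNA but too little to stop the particles from sticking together. You can then get micron-sized clumps, even with a high positive charge. We think they fall onto the monolayer, which would explain why less polymer sometimes brings more expression and more death.

But look at the diameter I gave you. It is about 180 nanometers, including at ratio 6, and it holds for the whole exposure. These preparations are dispersed, so we have no reason to change the mixing pH or track sedimentation. Excess polymer is the natural suspect for the deaths at 24.

Go ahead and optimize in the familiar way. Keep the RNA dose fixed, repeat 6 and 12, and measure secreted protein and live cells against an untreated control. If 6 still gives you the protein you need with survival at least as good, take 6. You will also use half as much carrier.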